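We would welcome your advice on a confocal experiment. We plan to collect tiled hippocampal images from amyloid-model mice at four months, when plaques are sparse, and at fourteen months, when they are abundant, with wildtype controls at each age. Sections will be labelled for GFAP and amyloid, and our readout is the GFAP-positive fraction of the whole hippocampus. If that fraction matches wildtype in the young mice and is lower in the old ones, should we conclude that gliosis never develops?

No, because focal gliosis could be present behind those readings. Total coverage can match wildtype when plaques are few, and can fall beneath it in plaque-rich mice while large clusters increase. This varies between laboratories, so test it in your images as follows.

1. Stain the genotypes together, match the acquisition settings and optical thickness, and blind the analysis.
2. Fix one threshold per cohort. Measure coverage in the full hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.
3. Filter small objects out of the same masks and remeasure, keeping a total and a clustered value per animal and region.
4. Check the size limit on overlays, because the 1400 µm² used for 40 µm DAB sections at 10× may not suit confocal images. Try 700, 1400 and 2800 µm² at three similar thresholds, and revisit segmentation if the direction changes.
5. Use your amyloid channel to see whether the clusters surround plaques.

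If the older transgenics consistently exceed their controls in clustered coverage, report both measures and conclude that there is evidence of focal astrogliosis at fourteen months.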